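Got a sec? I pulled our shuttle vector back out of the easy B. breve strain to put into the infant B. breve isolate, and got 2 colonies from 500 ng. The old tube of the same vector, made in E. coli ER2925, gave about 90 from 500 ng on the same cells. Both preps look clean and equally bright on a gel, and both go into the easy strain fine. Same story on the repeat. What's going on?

Most likely the vector picked up the easy strain's methylation, and your infant isolate is restricting it. Restriction systems vary a lot within B. breve, so passage through one strain can leave another's sites unprotected, and can even be worse than no methylation. ER2925 lacks Dam and Dcm, so your old tube is largely unmethylated. The added marks may be targets for a nuclease that cuts methylated DNA, though that mechanism is an inference.

Use ER2925 DNA, as 90 colonies is plenty for introducing a vector. Make it your default for other isolates too, unless a donor has matching methylation or beats it side by side in that recipient. To confirm the cause:

1. Put the B. breve prep back through ER2925, reisolate it and test it alongside both existing tubes. Recovery to about 90 colonies points to methylation.
2. If it stays poor, sequence the whole plasmid, since a change acquired during passage could narrow its host range.
3. If you need the mechanism, get PacBio or Nanopore methylation data for both strains and look for modification-dependent restriction genes in the isolate.

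Bad DNA or a quantity error is unlikely, given the matching gels and good transformation of the easy strain.

For higher efficiency, try plasmid recovered from one of the infant isolate's own transformants, which will carry its native methylation. Check those colonies by PCR and freeze a few now.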